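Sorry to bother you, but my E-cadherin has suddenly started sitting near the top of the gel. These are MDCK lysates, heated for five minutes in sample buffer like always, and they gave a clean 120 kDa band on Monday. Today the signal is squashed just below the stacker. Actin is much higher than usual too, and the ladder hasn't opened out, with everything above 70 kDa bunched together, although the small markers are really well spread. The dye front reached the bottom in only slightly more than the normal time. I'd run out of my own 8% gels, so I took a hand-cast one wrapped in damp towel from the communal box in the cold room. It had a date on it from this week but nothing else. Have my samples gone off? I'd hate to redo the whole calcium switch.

Your samples are very probably fine, and you shouldn't need to redo the calcium switch. It looks as though you picked up a high-percentage gel, perhaps 15%. Its small pores hold large proteins near the top while spreading out the small ones. The ladder is the giveaway, because nothing wrong with your lysates could change how it runs. Degradation would also give you lower bands or smears, whereas both your proteins are sitting higher.

You can check this on the blot you already have. Actin should still be at about 42 kDa relative to the markers, with E-cadherin among the bunched upper bands. Count from a coloured reference band, since you will be seeing small markers that normally run with the dye front.

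For the rerun:

- Cast your usual 8% gel. A 7.5% precast is just as good, or use a 4 to 15% gradient if you also want smaller proteins.
- Warm the already heated lysates at 37 °C for a few minutes to redissolve the SDS, then mix and spin briefly. They don't need boiling again.
- Include a lane that looked good on Monday as your reference.
- Check that the markers around 100 to 150 kDa have separated before you transfer.

I wouldn't quantify today's E-cadherin, because large proteins transfer poorly out of dense gels and the compression could hide a precursor or cleavage band. If lysate is scarce, run just the ladder and your most plentiful sample first. Should the ladder still bunch on a gel you have cast as 8%, check the acrylamide stock concentration (40% used in a recipe for 30% is an easy slip) and make fresh gel and running buffers.

It's worth casting a few spares while you're at it. They keep for about a week wrapped damp at 4 °C, ideally with the percentage written on the bag.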